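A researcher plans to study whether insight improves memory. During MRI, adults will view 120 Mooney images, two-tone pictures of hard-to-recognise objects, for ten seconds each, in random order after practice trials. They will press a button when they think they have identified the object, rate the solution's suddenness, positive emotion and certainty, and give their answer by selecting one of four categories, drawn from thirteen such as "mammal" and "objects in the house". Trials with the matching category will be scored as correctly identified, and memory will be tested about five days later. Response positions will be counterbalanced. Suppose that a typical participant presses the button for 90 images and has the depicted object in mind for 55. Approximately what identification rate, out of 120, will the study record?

Correctness is scored by a choice among four broad categories, so a participant can be marked right without having recognised the object. How much that matters depends on the number of mistaken solutions, and here there are many: 35 of the 90 button presses.

The 55 true identifications should nearly all be scored correctly. Blind guessing on the other 35 would add about nine, giving 64 of 120, or 53%. Mistakes may also beat chance, since someone who sees a dog in a picture of a goat still chooses "mammal". If, for illustration, half the mistakes matched, the total would be about 72, or 60%.

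The study will therefore record roughly 53 to 60%, against a true rate of 46%. About one in seven to one in four "correct" trials would be misidentifications. If these attract lower insight ratings and are remembered less well, they could also exaggerate the link between insight and memory. Having participants name what they saw, for example immediately after scanning, would help separate them.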